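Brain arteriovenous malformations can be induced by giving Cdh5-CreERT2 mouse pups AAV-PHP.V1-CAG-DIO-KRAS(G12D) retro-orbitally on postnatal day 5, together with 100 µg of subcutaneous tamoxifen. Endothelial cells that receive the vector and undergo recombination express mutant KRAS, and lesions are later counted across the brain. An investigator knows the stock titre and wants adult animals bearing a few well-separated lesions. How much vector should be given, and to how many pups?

Suppose each genome copy (GC) has a tiny, independent chance p of founding a lesion. A dose D then yields an approximately Poisson count with mean λ = pD. For this vector, line and schedule, p is roughly one in 1.6×10⁷, so

D ≈ λ × 1.6×10⁷ GC.

Two lesions therefore call for about 3×10⁷ GC, a burden compatible with adulthood. Ordinary delivery doses are designed to reach many cells, so trimming them is a poor guide to producing two events. Even 1×10⁹ GC implies around 60 lesions, which shortens survival.

The same distribution fixes cohort size. The chance of at least one lesion is 1 − exp(−λ), or 85% at λ = 1.9. The chance of at least two is 1 − (1 + λ)exp(−λ), or 57%. Divide the brains required by the relevant fraction and by expected survival, then add a margin.

Proportionality is only thinly supported, so check each lot at 1×10⁷, 3×10⁷ and 1×10⁸ GC, scoring counts and survival. Recalibrate whenever injection age, capsid, promoter or background changes.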